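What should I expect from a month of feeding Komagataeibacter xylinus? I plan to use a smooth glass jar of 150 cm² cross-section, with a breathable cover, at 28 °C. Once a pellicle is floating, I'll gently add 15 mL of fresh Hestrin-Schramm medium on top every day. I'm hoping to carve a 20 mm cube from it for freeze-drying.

The usual fear is that growth will stall after a week, but your daily feeding from above takes care of that.

What matters more is that the growing layer has only flotation to keep it at the surface. Once such a layer is flooded, the place where growth happens lies above it, and new material can form without touching the old.

Your 15 mL is only 1 mm deep, but as the pellicle gains weight, that is enough to submerge it. Expect a new sheet every two or three days, unbonded to the last. Through the glass the pile may look promising, but a cube cut from it would slide apart.

To get one piece, anchor the very first pellicle. Hang woven stainless mesh firmly and level from the rim, and fill until the inoculated medium just meets it. Buy an aperture near 1 mm, since the cellulose must grow through the openings to hold on. Fine mesh of about 0.2 mm leaves it unattached, and coarse 2 mm mesh tears more away when you harvest.

When the pellicle has formed in the mesh, follow your feeding plan and leave the support alone. You can then expect slightly under 1 mm of cohesive growth per day, enough for your cube after a month.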